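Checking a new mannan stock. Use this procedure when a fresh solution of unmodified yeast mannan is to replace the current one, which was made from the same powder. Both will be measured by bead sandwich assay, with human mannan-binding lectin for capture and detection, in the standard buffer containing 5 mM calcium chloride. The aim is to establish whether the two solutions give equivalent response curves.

1. Use the standard buffer alone. Extra calcium conditions are needed when native mannan is compared with a carboxylated derivative, whose lower signal partly recovers at 30 or 100 mM calcium chloride. Both stocks here are unmodified, and that increase leaves native signal unchanged, so the additional runs would tell you nothing useful.

2. Dilute the two stocks side by side, starting with 100 to 0.78 ng/mL. Extend the series downward if readings remain at their maximum, because saturated beads can make unequal stocks look identical.

3. Keep the same buffer for capture, washing and detection. The lectin requires calcium to bind at every stage.

4. Include buffer-only blanks and use one batch of beads and detector. This keeps background and reagent differences out of the comparison.

5. Subtract the blanks and compare the curves below saturation. If they disagree, check weighing, dissolution and pipetting, as you would for any stock.

6. Accept the new solution if it meets the laboratory's usual agreement criteria. The 5 mM result is sufficient for release.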